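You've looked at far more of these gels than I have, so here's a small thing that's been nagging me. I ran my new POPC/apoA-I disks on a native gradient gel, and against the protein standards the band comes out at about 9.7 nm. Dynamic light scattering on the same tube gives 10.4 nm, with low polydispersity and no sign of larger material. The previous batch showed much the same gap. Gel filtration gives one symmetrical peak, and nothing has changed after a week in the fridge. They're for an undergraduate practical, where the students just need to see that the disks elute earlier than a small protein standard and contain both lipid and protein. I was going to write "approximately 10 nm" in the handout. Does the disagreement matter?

No, it doesn't matter, and "approximately 10 nm" is exactly what I'd write. Those numbers agree well for two methods that measure size differently.

The gel gives an apparent diameter from how far a disk travels compared with globular proteins. Light scattering gives the diameter of a sphere that would diffuse at the same rate, and it is weighted towards the larger particles, so it often reads a little higher. A repeatable 0.7 nm gap, with low polydispersity, one symmetrical peak and no change over a week, describes a good preparation. It needs no more characterisation.

For the handout, you could say, "These disks are approximately 10 nm in diameter and consist of a patch of phospholipid bilayer encircled by apoA-I." If a student asks about the exact size, your two measurements make a nice example of how the answer depends on the method.

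For the practical, Superdex 200 or Sephacryl S-300 in your usual disk buffer will separate them comfortably from a small standard. Myoglobin or cytochrome c is handy because students can watch the colour move down the column. Keep the load to about 1 to 2% of the bed volume, and avoid short desalting columns such as G-25, where both would emerge together. A280 or SDS-PAGE will show the protein, and an enzymatic choline phospholipid assay will show POPC in the same fractions. If you use a total phosphorus assay instead, run the column in Tris-buffered saline, since PBS would swamp the signal. A cheaper visual option is to stain duplicate native gel lanes with Coomassie and Sudan Black.

Keep the disks at 4 °C, give them a brief spin before class, and do one run on the students' own equipment so that you can tell them which fractions to collect.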